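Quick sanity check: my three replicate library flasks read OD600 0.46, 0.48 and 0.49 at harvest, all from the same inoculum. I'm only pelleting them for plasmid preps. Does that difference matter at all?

No, that difference doesn't matter, so go ahead and pellet them. Your readings are all within about 4% of their mean, which is ordinary variation from pipetting, the spectrophotometer and the flasks themselves. The gap between the lowest and highest amounts to less than a tenth of a doubling, too little to shift library composition meaningfully.

There's no need to adjust the volumes to match, as prep yields will probably vary more than that anyway. A few things are useful as you carry on:

- If this is E. coli, an OD600 of 0.5 gives much less material than the overnight culture most kits assume. About 10 to 20 mL per miniprep is reasonable if you need a good yield.
- Spin at about 4,000 g for 10 minutes and drain well. The pellets will keep at -20 °C if you aren't prepping today.
- Keep the three preps separate if they're your replicates, and equalise by DNA concentration at the next step.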